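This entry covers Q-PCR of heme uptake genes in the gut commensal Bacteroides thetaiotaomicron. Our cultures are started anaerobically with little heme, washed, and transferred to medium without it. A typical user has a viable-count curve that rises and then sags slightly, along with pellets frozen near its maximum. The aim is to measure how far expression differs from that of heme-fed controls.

A cell can still form a colony when its culture no longer gives dependable RNA. In heme-starved Haemophilus influenzae, Q-PCR can fail at maximum counts ahead of only a mild decline. Whether Bacteroides does the same is uncertain, so check as follows.

1. Repeat the counts well beyond the last harvest. A reproducible sag makes the earlier pellets suspect, including those from the maximum.
2. Prepare starters at several higher heme levels, because harvesting earlier may not escape a shortage that has already begun. Sensitive H. influenzae needs about 2 μg/ml, but this species needs its own titration.
3. Measure total RNA and target yields from independent cultures at every harvest, since counts cannot predict their scatter.
4. Restore heme to part of each culture. Reversal of induction supports a specific response.
5. Keep the lowest starter level that gives sustained viability, consistent RNA and clear regulation, since excess stored heme could mask induction.
6. Harvest afresh and report 2^(−ΔΔCt), normalizing to a stable reference gene and then to heme-fed controls.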